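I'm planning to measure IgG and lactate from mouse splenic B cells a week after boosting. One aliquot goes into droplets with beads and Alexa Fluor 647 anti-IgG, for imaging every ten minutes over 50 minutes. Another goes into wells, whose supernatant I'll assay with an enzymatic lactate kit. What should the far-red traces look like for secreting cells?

Pairing these assays raises the question of whether live cells and one assay's reagents could jointly damage the other's label. That requires all three to meet. When this kit shares droplets with B cells, a variable subset destroys the dye's fluorescence, probably by oxidation, leaving their IgG unmeasurable and the remaining sample skewed.

Your kit, however, only ever touches supernatant from the wells. The imaged cells are kit-free, and under those conditions the dye is essentially stable over your time window.

Expect whole-droplet intensity to stay about level, while the beads brighten relative to their surroundings as secreted IgG gathers the probe. Droplets with non-secretors should show no such shift. Convert the bead-to-droplet ratio using your usual IgG calibration, and calculate secretion rates as planned.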